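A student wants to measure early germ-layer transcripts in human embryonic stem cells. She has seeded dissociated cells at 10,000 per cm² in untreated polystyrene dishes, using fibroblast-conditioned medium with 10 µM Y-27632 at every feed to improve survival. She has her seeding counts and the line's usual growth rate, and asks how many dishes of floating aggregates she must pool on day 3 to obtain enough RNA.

Expect few aggregates to collect. Under these conditions, the cells attach and self-renew, mostly apart. Y-27632 inhibits ROCK, weakening junctions that depend on myosin II. Surface and medium then decide the arrangement: Matrigel would preserve colonies, while mTeSR on untreated plastic would not support attachment.

For embryoid bodies, restart with about ten million cells per untreated 10 cm dish, in unconditioned medium without inhibitor, and estimate RNA yield from that culture. Because the evidence for attachment comes from one laboratory, inspect the original dish floors and stain for Oct3/4 and Nanog.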